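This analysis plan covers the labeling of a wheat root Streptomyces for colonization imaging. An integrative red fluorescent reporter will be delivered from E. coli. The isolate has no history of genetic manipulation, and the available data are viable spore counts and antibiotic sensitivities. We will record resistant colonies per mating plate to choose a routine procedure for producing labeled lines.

The primary comparison will be mating medium. Casein starch agar and soy flour mannitol agar, each with 10 mM MgCl₂, will run together in the first experiment. Medium alone can determine whether anything is recovered, so zeros on one agar will not be read as an inability to conjugate. Support for casein starch is limited, and no winner is assumed.

The secondary comparison will be S17-1 against ET12567/pUZ8002 within each medium. Using only the customary nonmethylating donor could forfeit a gain exceeding tenfold.

Final counts will be taken no earlier than day ten. Late, shiny or nonsporulating colonies will remain eligible, because the added salt can alter exconjugant appearance and excluding them would understate yield. They will be subcultured under selection without supplemental magnesium or calcium. Confirmation will require both junction amplicons and loss of the unoccupied attachment site. Plasmid-free donor controls must give no resistant colonies, and fluorescence will be judged against wild-type autofluorescence.

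We will tabulate counts and frequency (exconjugants ÷ recipient colony-forming units), selecting the procedure by count because we only need labeled lines.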